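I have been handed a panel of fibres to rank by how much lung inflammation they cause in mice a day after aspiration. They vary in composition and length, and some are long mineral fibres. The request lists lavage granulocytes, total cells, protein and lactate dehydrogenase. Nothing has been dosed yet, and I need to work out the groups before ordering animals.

All four endpoints come from the same wash, so they could all miss the same damage. If a long fibre congests the lung and packs cells into tissue, saline may bring few of them back. I could end up placing the worst fibre below a milder one.

My animal order therefore needs histology mice in every group, including vehicle and short and long controls, dosed and killed on the same schedule. I won't lavage those. I'll instil 10% formalin and have 4 μm sections stained with haematoxylin and eosin, covering every lobe so that scattered lesions aren't missed. I'll write the scale first, then score coded slides for infiltrates, early granulomas and interstitial thickening.

I should settle my decision rule now too. When tissue and granulocytes agree, I'll give the order. When tissue looks severe and counts are modest, I'll show both and mark that position unresolved. There is too little evidence to put a size on the bias, so I won't adjust any numbers. A long control that shows up only on slides will tell me the lavage ranking is unreliable.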